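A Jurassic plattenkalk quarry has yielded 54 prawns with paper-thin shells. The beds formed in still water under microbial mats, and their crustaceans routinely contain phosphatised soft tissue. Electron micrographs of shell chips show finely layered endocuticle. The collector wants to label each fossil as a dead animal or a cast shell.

Consider what each event leaves behind. Death leaves laminated cuticle enclosing muscle. Moulting leaves empty cuticle, which in thin-shelled prawns can retain even its finest inner laminae, though how often is unknown. Since both routes yield lamination, it cannot justify even "probable carcass".

Only death leaves muscle, and these beds routinely preserve it. Therefore, label prawns containing muscle as carcasses. Label well-exposed bodies as moults when visible light, ultraviolet and spectra compared with local muscle and cuticle all show them empty, most confidently if only the carapace is missing. The others remain indeterminate.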